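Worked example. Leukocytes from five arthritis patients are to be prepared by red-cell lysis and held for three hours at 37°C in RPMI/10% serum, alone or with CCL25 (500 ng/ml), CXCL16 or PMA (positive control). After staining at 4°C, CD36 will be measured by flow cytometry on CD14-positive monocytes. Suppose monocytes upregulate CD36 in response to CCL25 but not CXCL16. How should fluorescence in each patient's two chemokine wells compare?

Let's follow one monocyte. It first spends roughly ten minutes in lysing buffer. With ordinary fixative-free ammonium chloride, red cells swell and burst while our monocyte experiences a brief pH disturbance, then recovers after washing. Could that stress raise CD36? Perhaps a little, but we split the preparation afterwards, so every well shares it. To hide the response, lysis would have to disable signalling or exhaust the cell's capacity to raise CD36, which is unlikely after a short exposure.

Next our cell warms up among neutrophils and lymphocytes and meets CCL25 at roughly 35 nM, a reasonable signalling concentration. Signalling starts within minutes, and three hours allows stored CD36 to reach the surface and some new synthesis to begin. Its neighbours could relay part of the signal, but they are the same in every well and are largely excluded by CD14 and scatter gating. They limit our ability to call the effect direct without changing the expected comparison.

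Meanwhile, our monocyte may stick to the plastic. We would have to lose most responders selectively to erase the difference, which is mainly a concern with PMA. Cold, thorough harvesting should recover the chemokine-treated cells, and staining at 4°C then largely halts CD36 trafficking.

Within each patient, we should therefore see higher median CD36 fluorescence on CD14-positive monocytes with CCL25 than with CXCL16, with the CXCL16 well close to medium alone. Monocytes already express CD36, so we expect an already positive peak to shift rightwards, by an amount that varies between patients.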